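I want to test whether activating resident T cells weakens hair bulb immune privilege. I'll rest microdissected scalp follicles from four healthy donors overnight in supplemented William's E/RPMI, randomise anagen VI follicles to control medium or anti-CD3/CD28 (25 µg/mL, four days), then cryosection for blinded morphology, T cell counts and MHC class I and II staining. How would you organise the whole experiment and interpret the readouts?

Your stimulus depends on T cells surviving dissection. They are sparse around healthy bulbs and commoner higher up, so I'd keep follicles full length with their connective tissue sheath and confirm CD3-positive cells in a baseline sample. Small numbers need not defeat the experiment, because activated cells release interferon-gamma that can act on many neighbours. The hydrocortisone usual in follicle medium, about 10 ng/mL, is unlikely to block such strong stimulation.

The other concern is catagen, which itself changes immune privilege and could mimic a direct effect. Many healthy follicles should remain in anagen over four days, so you can handle this by staging them at harvest and comparing MHC both overall and among those still in anagen.

After the overnight rest, I'd randomise within each donor, aiming for roughly six to ten follicles per arm. Add an isotype control and an interferon-gamma positive control if tissue allows. Refresh treatments on day two, save the supernatants for interferon-gamma measurement, and freeze on day four. On central longitudinal sections, score hair cycle stage, matrix Ki-67 and TUNEL, and CD3/CD8 counts with Ki-67. Measure MHC I and II in predefined matrix and proximal outer root sheath regions, excluding CD45-positive cells so that leukocyte staining isn't counted as epithelial induction. Analyse paired donor means.

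The plan is sound, and I'd expect activation to raise MHC I, with a patchier rise in class II. T cell activation together with increased epithelial MHC in viable anagen bulbs would support weakened immune privilege, and reversal by interferon-gamma blockade would identify the mediator. Activation without MHC induction, despite a working positive control, would argue against the idea under these conditions, while absent activation would be uninformative. A positive result would reflect polyclonal stimulation, without demonstrating follicle-specific autoimmunity.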